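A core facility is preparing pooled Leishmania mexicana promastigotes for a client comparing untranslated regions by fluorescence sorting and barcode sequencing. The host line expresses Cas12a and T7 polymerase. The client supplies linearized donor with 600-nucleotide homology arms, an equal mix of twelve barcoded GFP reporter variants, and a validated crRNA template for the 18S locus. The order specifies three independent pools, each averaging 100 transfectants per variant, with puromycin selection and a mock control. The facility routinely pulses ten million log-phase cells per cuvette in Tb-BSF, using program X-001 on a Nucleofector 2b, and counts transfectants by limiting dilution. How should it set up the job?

Each pool needs about 1,200 independent transfectants, or roughly one per 8,000 cells pulsed. That is plausible with a validated Cas12a cut and long homology arms, and the routine limiting dilution will establish whether it was achieved, provided the sample is plated before appreciable division. With an equal donor mix and an average of 100 founders per variant, chance loss of a variant is negligible. The mock will expose inadequate puromycin selection, and linearized donor makes episomal maintenance a lesser concern. Nothing here argues for changing the buffer or program.

The count cannot, however, distinguish a cell carrying one reporter from a cell carrying several. The 18S target is repeated, Cas12a can cut multiple copies, and a successfully electroporated cell may receive many donor molecules. A cell with two variants would be resistant and fluorescent like any other, but both barcodes would be assigned to its combined brightness. Weak untranslated regions could then appear stronger, compressing the differences the client wants to measure. Bulk sequencing would still show twelve well-represented barcodes, and all three pools could agree because they share the same bias.

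How often this would happen is uncertain, and single integrations may well predominate. That makes reducing the donor or transfecting every variant separately hard to justify in advance, particularly when the counting plates will already supply clones for a direct check.

The facility should run three separate transfections and the mock under its usual conditions, keeping the pools separate and counting founders as normal. Before release, it should amplify and Sanger-sequence the barcode from about ten clones per pool, taken from dilutions sparse enough to make mixed wells rare. If no more than one or two of the thirty show mixed traces, the pools can ship with that result reported. If mixed barcodes are common, the variants should be transfected separately and combined afterwards.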